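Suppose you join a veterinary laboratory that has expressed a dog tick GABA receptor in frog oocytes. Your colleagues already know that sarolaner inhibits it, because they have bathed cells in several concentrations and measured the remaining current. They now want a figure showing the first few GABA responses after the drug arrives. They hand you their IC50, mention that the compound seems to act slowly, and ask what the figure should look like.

Most of us would draw an unchanged first peak followed by a steady decline. But binding speed does not tell you the direction of an early effect. An allosteric antagonist can potentiate before it inhibits. Give unexposed Drosophila RDL 100 nM lotilaner together with 1 μM GABA, and you should expect a first peak about 30% above control. Only the following peaks are reduced, to about 70% of control. The evidence covers one drug on a fly receptor under those conditions, so for sarolaner and ticks you must measure.

Begin with a GABA concentration-response curve and pick EC10 or lower. That limits desensitization and gives the current room to grow.

Next, take an oocyte that has never encountered the drug. This matters most, because earlier exposure can erase the event you are looking for. Establish a stable baseline with five GABA pulses, each lasting 30 seconds, at one-minute intervals.

Now deliver drug and GABA at the same instant, and keep that rhythm for two to five pulses.

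Read the current at the peak and at the end of each pulse. Divide each reading by the matching one from the final control pulse and multiply by 100. Keep the pulses apart. If you average 130 and 70, an active drug appears to do nothing.

Then run two controls in new cells. An open-channel blocker such as fipronil should inhibit during the very first pulse. The inactive enantiomer should remain within about 10% of baseline. Verify its chiral purity, since traces of the active form matter at high doses.

Finally, measure potency in separate oocytes, preincubating for about 75 seconds per concentration and testing near the GABA EC50. That curve describes developed block, and it can overstate early inhibition.

If you do find an overshoot, put it in your figure, but do not conclude that it happens in ticks on a treated dog.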